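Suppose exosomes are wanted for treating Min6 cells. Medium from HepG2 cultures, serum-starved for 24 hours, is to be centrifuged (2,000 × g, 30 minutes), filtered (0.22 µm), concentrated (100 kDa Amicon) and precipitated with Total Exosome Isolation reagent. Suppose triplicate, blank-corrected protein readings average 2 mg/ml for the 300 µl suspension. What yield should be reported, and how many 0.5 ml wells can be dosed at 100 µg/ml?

Consider what the HepG2 cells experience. When serum is withdrawn, they slow their growth and increase autophagy over the following hours, but they generally tolerate a day of this, staying attached and continuing to secrete. A few will die and release debris, including mitochondrial fragments, which could in principle be collected and counted as exosome protein.

That debris then meets the 2,000 × g spin, which removes cells and large pieces, and the 0.22 µm filter, which removes most remaining mitochondria and larger vesicles. Some very small fragments will pass, but for them to dominate the preparation you would need substantial cell death, and nothing here suggests that. A viability check at harvest is enough to keep this in proportion.

The exosomes pass through the filter, are retained by the Amicon and come out of solution with the polymer. Some are lost on surfaces, but you measure after those losses, so no correction is needed. They will have some company, because HepG2 cells secrete proteins and lipoproteins even without serum, and a share of these will be retained and precipitated. This affects how you name the yield and attribute any later biological effect. It doesn't change a dose defined as protein in the preparation, which is the usual convention.

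Report 600 µg of total protein in the exosome-enriched preparation, from 2 mg/ml × 0.3 ml, ideally alongside the starting cell number or medium volume. Each 0.5 ml well at 100 µg/ml needs 50 µg, which is 25 µl of suspension plus 475 µl of medium. That gives 12 wells if the full 300 µl remains. There is nothing spare, so plan on 11 if the protein assay came out of that volume or you need a pipetting allowance.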